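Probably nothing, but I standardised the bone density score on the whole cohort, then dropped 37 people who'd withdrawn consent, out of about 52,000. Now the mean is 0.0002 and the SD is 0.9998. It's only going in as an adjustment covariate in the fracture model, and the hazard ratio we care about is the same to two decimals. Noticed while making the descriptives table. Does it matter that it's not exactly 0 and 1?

No, it doesn't matter. Restandardising would only shift and rescale the score, which changes its own coefficient by about 0.02% and leaves the hazard ratio you care about, its confidence interval and its p-value unchanged. A drift that small is what you'd expect from dropping 37 people out of 52,000.

Report the mean as 0.00 and the SD as 1.00 in the descriptives table, say in the methods that the score was standardised before withdrawals were removed, and carry on.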